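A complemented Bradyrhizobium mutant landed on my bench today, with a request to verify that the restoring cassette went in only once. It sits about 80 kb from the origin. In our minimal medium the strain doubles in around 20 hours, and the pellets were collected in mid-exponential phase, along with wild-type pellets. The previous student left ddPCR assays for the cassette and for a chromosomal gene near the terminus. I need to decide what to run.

DNA from replicating cells holds more copies of early-replicated loci than late ones. The excess depends on replication time divided by doubling time, and I only know the latter. Even with such slow growth, one cassette might read 1.3–1.7 against that terminus gene.

I will therefore measure cassette/neighbor, choosing a single-copy gene within 10 kb, outside the homology arms and vector. In replicate wild-type pellets, native site/neighbor will set my one-copy baseline, and neighbor/terminus will show the actual bias. That range is only a rough guide, and E. coli fork speeds cannot replace this control.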